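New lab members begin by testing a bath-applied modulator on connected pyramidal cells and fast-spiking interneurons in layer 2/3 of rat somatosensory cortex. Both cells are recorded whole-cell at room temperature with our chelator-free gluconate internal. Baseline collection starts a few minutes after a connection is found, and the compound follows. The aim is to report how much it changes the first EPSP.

1. Confirm the layer. In layer 5A, presynaptic dialysis appears to increase release and can nearly double EPSPs. These layer 2/3 connections stay stable under the same conditions, so extra waiting and partner replacement are unnecessary.

2. Collect 50–100 baseline sweeps straight away to average out trial variability, checking as usual that they are flat.

3. Apply the compound and divide the mean treated EPSP by the baseline mean, so each pair is its own reference.

4. Exclude recordings whose access resistance changes by over 15%, because this can distort amplitudes.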